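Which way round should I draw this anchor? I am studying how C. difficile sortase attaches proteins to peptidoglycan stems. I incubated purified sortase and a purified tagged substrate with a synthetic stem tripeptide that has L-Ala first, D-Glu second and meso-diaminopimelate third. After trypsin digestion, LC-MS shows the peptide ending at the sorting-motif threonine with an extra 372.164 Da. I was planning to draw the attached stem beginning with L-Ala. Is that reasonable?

Draw it with L-Ala first, as you planned. That mass becomes ambiguous when a lytic enzyme releases anchors from cells, as when CD27L acts on intact C. difficile. There, the lysin or the cells' own hydrolases can remove L-Ala, leaving a stem that starts at D-Glu, ends in D-Ala and also adds 372.164 Da. You supplied a synthetic tripeptide of known order to purified proteins, so there was no wall hydrolase and no longer stem to trim. The added mass matches your acceptor, and the ordinary assignment stands.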